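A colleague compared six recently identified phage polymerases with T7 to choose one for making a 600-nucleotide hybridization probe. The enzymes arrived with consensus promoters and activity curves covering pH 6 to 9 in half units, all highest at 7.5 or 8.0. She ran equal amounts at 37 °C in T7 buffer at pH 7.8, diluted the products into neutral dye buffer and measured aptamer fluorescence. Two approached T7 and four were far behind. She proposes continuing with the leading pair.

Her proposal is sound. T7 buffer gives an unfair ranking when a candidate's optimum lies well away from it. In particular, an uncharacterized phage polymerase may have a narrow peak around pH 6.5 that goes unseen if nobody tests below neutrality. These six came with curves that already cover that region closely, and every maximum lies beside the pH she used. Another acidic screen would answer a settled question.

She can finish the comparison in the ordinary way.

1. She should subtract the no-enzyme blank from every reading and divide each candidate's result by the corrected T7 result. Her common dye buffer makes those readings comparable.
2. She should repeat the leading pair and T7 in independently assembled reactions, keeping enzyme concentration, template concentration and time equal. This will show whether any gap between the leaders exceeds pipetting variation.
3. She should transcribe the real 600-nucleotide probe from each enzyme's supplied promoter, in the same buffer. Performance on a short reporter does not guarantee performance on a longer template.
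4. She should digest the template, purify the RNA and measure its mass, then estimate the full-length fraction by denaturing electrophoresis.
5. She should multiply mass by that fraction and choose on the resulting usable yield. If double-stranded RNA would disturb the hybridization, she should compare it in the same samples, including the T7 product.

If the winner makes enough intact probe, the selection is complete. If she needs more, temperature and magnesium are reasonable things to refine next. The four weaker enzymes can go back into the freezer, with a record that they were tested near their pH optima and gave less signal than the chosen pair.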